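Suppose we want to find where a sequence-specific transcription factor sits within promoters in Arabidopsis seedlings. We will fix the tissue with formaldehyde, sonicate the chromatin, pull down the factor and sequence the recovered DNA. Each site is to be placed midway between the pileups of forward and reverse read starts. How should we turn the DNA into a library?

Placing sites between pileups requires read starts to be the sonication breaks. A fragment recovered through its bound site spans that site, so forward 5′ ends lie left and reverse ends right. Ligation preserves those breaks, whereas on-bead Tn5 tagmentation makes new cuts. In crosslinked, sonicated yeast chromatin, tagmentation puts many ends on the wrong side and worsens end resolution. That is known for a few sequence-specific factors, so in plants it is an unconfirmed risk, which you can check by preparing split ChIPs both ways. For this map, ligate the adapters.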